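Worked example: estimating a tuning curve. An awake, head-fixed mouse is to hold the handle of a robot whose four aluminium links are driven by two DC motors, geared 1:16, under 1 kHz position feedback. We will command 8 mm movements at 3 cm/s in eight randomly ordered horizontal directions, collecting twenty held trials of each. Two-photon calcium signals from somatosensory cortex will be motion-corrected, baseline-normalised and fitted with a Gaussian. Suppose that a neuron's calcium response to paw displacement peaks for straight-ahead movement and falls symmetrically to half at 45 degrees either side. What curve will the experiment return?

My first question is whether the paw gets the same movement in every direction, since a limb resists unevenly. A mouse weighs about 0.25 N, and I would expect roughly hundredths to a few tenths of a newton at the handle. With links of perhaps 5 cm, 0.2 N requires 10 mN·m at the joint, or about 0.6 mN·m at the motor before friction, which is modest for a small DC motor. Each movement lasts about 270 ms, and the controller corrects after every 30 μm of travel. Reshaping the curve would take errors approaching a millimetre or substantial slowing, which seems unlikely and would show in the encoder records.

I also wonder whether sampling is too coarse. Directions 45 degrees apart land on the peak and both half-height points, so they constrain this width adequately. The calcium indicator's slow decay adds no further distortion here if trials are a few seconds apart, and the stated tuning already describes the calcium response.

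I therefore expect a symmetric curve centred straight ahead, with a full width at half maximum of about 90 degrees and a Gaussian standard deviation near 38 degrees. If the tails are Gaussian, responses will be about 6% of peak at 90 degrees either side and near baseline further round.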